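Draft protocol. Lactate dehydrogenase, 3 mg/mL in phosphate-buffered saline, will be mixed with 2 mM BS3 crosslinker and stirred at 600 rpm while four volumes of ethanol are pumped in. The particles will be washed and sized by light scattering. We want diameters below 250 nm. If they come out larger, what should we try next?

Comments. The fixative here is active while the thing it should preserve is still assembling. Crowded molecules and clusters touch and part again, and a reagent that makes those contacts permanent can promote growth. Such bridging is probably why a small tetramer desolvated with DTSSP gives larger particles as the dose rises, and its smallest with none.

BS3 also joins amines, and your ethanol supplies the crowding, so adding more to arrest growth could take you further from the target. With a different protein and reagent this is only a suspicion. Test it by postponing the crosslinking:

1. Desolvate replicate 1 mL batches without BS3, adding 4 mL of ethanol at 1 mL/min.
2. Pellet at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer.
3. Borrow the DTSSP conditions as a start: 5 mM crosslinker for one hour at 4 °C, then 30 mM Tris for 15 minutes.
4. Wash, and size beside the original recipe in the same buffer. If early BS3 drives growth, the new particles should be smaller.
5. Measure recovery. If unfixed cores redissolve, use the lowest early dose that preserves them.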